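Growth tests in buffered broth are meant to show how strongly an organic acid inhibits bacteria. Near pH 6, however, concentrated phosphate that is harmless by itself can greatly deepen the inhibition, possibly by raising ionic strength. A tube with buffer alone gives no warning.

Copper challenges are meant to show how easily the protein PAI-1 is inactivated. Left in the strong ammonium sulfate used to preserve it, the protein appears resistant, possibly because the salt steadies its structure or loosens copper binding.

Both results depend on a plentiful helper that was included for another purpose. Look for one before fixing any test schedule.

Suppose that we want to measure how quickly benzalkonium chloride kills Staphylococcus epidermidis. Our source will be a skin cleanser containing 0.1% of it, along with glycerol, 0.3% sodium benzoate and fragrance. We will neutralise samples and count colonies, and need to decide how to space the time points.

Like the phosphate and sulfate, the preservative is a helper in excess, here about sevenfold in moles. Benzoate weakens another cationic surfactant, cetylpyridinium chloride, against SARS-CoV-2, probably by promoting micelles. We should therefore suspect slowed killing, which would stretch our schedule and make benzalkonium look sluggish.

A finished product can greatly understate its active. Unlike a buffer, its preservative can't be diluted independently, so build the mixture up from the pure compound.

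1. Pilot the cleanser, 0.1% benzalkonium alone, benzalkonium plus 0.3% benzoate, and vehicle.
2. Match pH, soil load and contact time, and verify neutralisation.
3. If both defined benzalkonium solutions leave no colonies, shorten exposure before comparing them.
4. If benzoate doesn't reproduce the cleanser's result, add back other ingredients.
5. Space the final time points around the curve for benzalkonium alone.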